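A detector proven on one form of a target may overlook another.

Photoelectron spectroscopy tracks excited molecules by knocking out electrons with light. One intermediate state can go unseen, possibly because the pulse has too little energy to ionise it, and the whole sequence then seems too fast.

In the cattle bacterium Mycoplasma bovirhinis, primers designed from a reference strain miss a second version of an antibiotic's target gene. Mutations there go unread, so susceptibility is overstated. Both methods deliver clean but incomplete data.

**Exercise**

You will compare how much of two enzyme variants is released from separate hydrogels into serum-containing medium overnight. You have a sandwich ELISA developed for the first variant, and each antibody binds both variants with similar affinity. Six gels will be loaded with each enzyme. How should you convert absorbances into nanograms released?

**Solution**

One assay must count two forms, so weaker recognition could masquerade as a smaller amount. The second variant, like the hidden state or gene, might be underreported, and would seem trapped in its gel. Here, however, a partial signal can be calibrated.

Sandwich readings can be about fourfold wrong despite similar single-antibody affinities, possibly because capture alters the detector's site. Neither the direction nor the size is predictable, and linear dilution won't expose the error. Give each variant its own standard, purified from the same host and process and quantified by A280. Dilute both in the release medium on one plate, fit four-parameter logistic curves, and read each sample from its matching curve. Confirm recovery of known additions at about five levels.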